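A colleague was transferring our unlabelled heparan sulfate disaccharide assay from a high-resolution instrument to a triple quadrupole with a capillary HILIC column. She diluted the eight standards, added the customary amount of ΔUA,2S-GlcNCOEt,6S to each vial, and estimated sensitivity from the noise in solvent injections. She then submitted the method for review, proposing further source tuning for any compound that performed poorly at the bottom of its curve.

Each calibration peak combines signal from the analyte with anything the internal standard contributes to that transition. Solvent injections miss the second part. Here it could set the floor for ΔUA,2S-GlcNAc,6S, the standard's nearest relative. If it is an impurity identical to the analyte, which is plausible but unproven, neither tuning nor a different analyser will remove it. She should first run replicate standard-only blanks at several spike levels and see whether background scales. She should then adopt the smallest spike giving precise areas and estimate detection limits as 3.3s/slope, where s is the standard deviation of the blank analyte-to-standard ratio.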